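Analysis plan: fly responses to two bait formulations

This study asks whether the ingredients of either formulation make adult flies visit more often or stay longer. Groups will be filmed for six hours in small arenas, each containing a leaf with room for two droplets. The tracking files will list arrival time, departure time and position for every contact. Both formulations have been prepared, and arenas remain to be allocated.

**Comparisons.** The primary reference will be plain agar, matched to the bait's volume and piloted to stay raised for six hours. Water would risk overstating attraction, because a non-nutritive gel can itself draw many more visits and much longer contact. Separate arenas will offer each bait against agar, bait against bait, and agar against water, which measures the response to the blank. Sides will be randomised and drinking water supplied separately.

**Estimates.** Arenas are the replicates. We will compare visits with a paired test, model contact time separately as arrestment, and report bait-to-agar ratios with confidence intervals. Because visits to a blank depend on its neighbour, we will neither pool blanks nor multiply ratios across pairings. Dried positions will still be scored, and analyses will be repeated for the period before drying.

**Interpretation.** If agar exceeds water but a bait does not exceed agar, attraction beyond a foodless droplet remains unshown. That outcome would neither establish equivalence nor exclude feeding stimulation. Support for this design comes from one laboratory strain, and our conclusions will not extend to field efficacy.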